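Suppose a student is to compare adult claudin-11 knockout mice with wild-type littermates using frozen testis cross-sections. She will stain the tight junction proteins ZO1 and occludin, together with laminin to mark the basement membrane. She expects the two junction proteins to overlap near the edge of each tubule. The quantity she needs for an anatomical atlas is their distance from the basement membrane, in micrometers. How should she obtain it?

A transverse section of a seminiferous tubule contains the whole path from basement membrane to lumen. A protein's depth is a distance along that path, so it lies within the image. For a round profile of radius R, a signal at distance r from the center has depth d = R − r. Oblique cuts stretch this distance, which is the reason to choose nearly round profiles.

Trouble arises when position is taken as evidence of continuity along the wall. In adult mice without claudin-11, ZO1 and occludin overlap basally in sections even though the barrier leaks and whole-mounted tubules show fragmented ZO1. The atlas, however, needs only depth. A short fragment and an unbroken belt at the same height give the same d, so the measurement holds whatever explains the disagreement between preparations.

She should therefore use the sections as planned. She measures the shortest distance from each junctional signal to the laminin line, averages within each mouse, and compares genotypes with animals as replicates. Those values go into the atlas as protein depths.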